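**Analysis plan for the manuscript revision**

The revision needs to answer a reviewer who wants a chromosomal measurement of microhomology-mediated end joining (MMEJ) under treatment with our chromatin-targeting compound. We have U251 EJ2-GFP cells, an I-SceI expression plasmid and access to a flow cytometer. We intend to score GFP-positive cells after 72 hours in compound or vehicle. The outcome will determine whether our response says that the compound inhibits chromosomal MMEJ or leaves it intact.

**Samples.** We will run four conditions together: vehicle and compound, each with and without I-SceI, at the same dose and duration. The pair lacking nuclease is essential because birabresib alone makes this line robustly fluorescent. If our compound did likewise, extra green cells could conceal reduced repair. Replication and transfection normalization would leave that background in place, and neither vehicle nor a reference inhibitor would expose it.

**Order of analysis.**

1. We will first compare the percentage of GFP-positive cells between compound and vehicle without I-SceI.
2. We will weigh any increase against the signal that I-SceI normally induces.
3. If background is unchanged, we will report the ordinary comparison with I-SceI as the requested chromosomal measurement.
4. If the increase is sizable, we will report that readout as confounded and will not present a background-subtracted value as true repair.
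5. In that event, we will pretreat U251 cells for 2 hours, transfect pre-cut, non-replicating MMEJ reporter plasmids, and perform flow cytometry 24 hours later.
6. To account for effects on transfection and expression, we will normalize to a transfection marker and to plasmids encoding the wild-type fluorescent proteins, transfected in parallel under each treatment.

**Is this certain to deliver what the reviewer wants?** Only the first branch delivers a chromosomal answer. We can rely on the samples without nuclease to show which branch applies, whatever the cause of any added fluorescence. The plasmid assay works in U251 cells, but it lacks native chromosomal context, and its immunity to drug-induced background is not established. A decrease there would not prove inhibition in the chromosome.

**Reporting.** We will show the reviewer all four conditions in either case. If we need the plasmids, we will explain why and word the manuscript's claim as one about plasmid MMEJ.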